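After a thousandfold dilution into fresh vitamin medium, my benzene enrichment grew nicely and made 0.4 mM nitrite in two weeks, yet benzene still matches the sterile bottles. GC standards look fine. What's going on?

Your GC is probably right, and the culture is growing on something other than benzene. After a heavy dilution, other community members can multiply on medium additives and make this much nitrite before the slow benzene degraders get going.

1. The medium probably supplies another electron donor. The vitamins themselves are plausible candidates, though that needs a control to confirm, so don't dismiss them as too dilute. Also check whether any stock contains solvent, yeast extract or an organic chelator, and whether stoppers were wet with alcohol. Making 0.4 mM nitrite takes only about 0.07 mM ethanol, or 4 µL per litre. Remake suspect stocks in water.
2. Less likely, benzene loss is too small to see. A large dose or carrier phase can hide it, so try 50 to 100 µM with an internal standard. Don't estimate the loss from nitrite, which may owe nothing to benzene.

To distinguish them, set up triplicates with and without benzene, plus a set with neither benzene nor vitamins. Equal nitrite with and without benzene confirms background growth, and its disappearance without vitamins implicates that stock. Extra nitrate consumption with benzene points towards real degradation.

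Keep the current bottles, since regaining the original degrader density takes about ten doublings, which could mean weeks to months, and replicates may start far apart. Watch nitrate and nitrite, as accumulating nitrite can inhibit benzene degradation. Benzene loss may begin as nitrite accumulation slows and stops matching nitrate loss one for one, so run the GC more often then. Meanwhile, make a 10 to 20% transfer from the parent as insurance, and judge it by benzene loss.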